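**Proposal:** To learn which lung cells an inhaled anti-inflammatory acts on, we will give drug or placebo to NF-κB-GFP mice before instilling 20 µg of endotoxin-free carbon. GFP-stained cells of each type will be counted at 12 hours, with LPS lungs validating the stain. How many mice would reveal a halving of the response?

**Review:** This calculation assumes that an assay proven on an intense stimulus will register a mild one. Below its detection limit, however, full and halved responses look identical. Protein tagging with biotin offers a warning, since a pulse adequate for cell lines can show nothing in T cells that are quite capable of labelling.

Here even the inflamed placebo lungs may have no GFP-positive cells, probably through insufficient sensitivity, however good LPS looks. An effective drug would then seem useless at any sample size.

Make qPCR of purified type II cells and macrophages the primary endpoint, with no requirement for GFP. Pilot at least four independent preparations each for carbon and vehicle, counting pooled lungs as one. Identify responders by consistent rises in several targets, such as Cxcl1, Cxcl5 and Nfkbia, and size the drug study from their ΔCt variance.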